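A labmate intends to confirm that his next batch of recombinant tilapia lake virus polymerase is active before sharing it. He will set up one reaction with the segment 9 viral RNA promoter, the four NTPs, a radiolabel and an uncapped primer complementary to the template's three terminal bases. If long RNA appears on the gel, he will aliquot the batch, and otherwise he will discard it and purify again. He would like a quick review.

He risks throwing away good protein. Active enzyme makes no detectable product from that three-match primer in the full mix, although it makes a little with ATP and UTP alone. Competition from CTP is the leading guess as to why. A primer ending one base earlier, with two matches, works in either mix. Because the support is repeated gel bands for a single primer pair, without quantification, he can verify it by running both primers in both mixes. He should accept or reject the batch on the two-match lanes.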